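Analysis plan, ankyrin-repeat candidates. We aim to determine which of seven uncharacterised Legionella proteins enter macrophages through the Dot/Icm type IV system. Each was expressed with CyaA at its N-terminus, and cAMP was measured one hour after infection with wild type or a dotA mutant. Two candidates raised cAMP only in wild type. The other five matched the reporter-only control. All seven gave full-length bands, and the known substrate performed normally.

Baseline readings arise either because a protein is not a substrate or because the attached reporter prevents its delivery, even when expression is strong. Although signals are typically C-terminal, some substrates need CyaA at that end, and a shared domain does not predict which. We will mark the five as inconclusive, build candidate–CyaA versions with the same promoter and backbone, confirm expression, and retest in both strains. Each orientation will be scored separately. Either one reproducibly exceeding background, with a clear drop in the dotA mutant, will support delivery.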